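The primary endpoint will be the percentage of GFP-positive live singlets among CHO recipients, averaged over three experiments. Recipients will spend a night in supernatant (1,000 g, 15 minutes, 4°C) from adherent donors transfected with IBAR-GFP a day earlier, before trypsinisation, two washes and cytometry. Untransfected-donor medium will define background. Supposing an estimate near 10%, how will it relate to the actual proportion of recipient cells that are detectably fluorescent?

Let's list what reaches our sample but not our background control. First, there could be green donor cells, which wouldn't cancel because stray control donors are dark. But the donors are adherent, and 1,000 g for 15 minutes comfortably pellets any floaters. To add even one percentage point to, say, 200,000 recipients, we would need about 2,000 fluorescent donors to escape the spin and remain through harvesting. With the pellet undisturbed, that is unlikely, and small fragments fall outside our live singlet gate.

Next, transfected-donor medium may contain leftover reagent and stress products that raise autofluorescence. That wouldn't cancel either, but we would expect a small shift, moving few cells across a sensibly placed gate.

Finally, leftover plasmid complexes could transfect recipients, or vesicles could cling to their surfaces, although trypsin and washing reduce the latter. Both matter for explaining how the GFP arrived. However, either one gives us a recipient that really is fluorescent, which is what we set out to count.

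So we should expect the estimate to sit close to the actual proportion: about 10% of live recipients are detectably fluorescent, with no substantial inflation from donor cells.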